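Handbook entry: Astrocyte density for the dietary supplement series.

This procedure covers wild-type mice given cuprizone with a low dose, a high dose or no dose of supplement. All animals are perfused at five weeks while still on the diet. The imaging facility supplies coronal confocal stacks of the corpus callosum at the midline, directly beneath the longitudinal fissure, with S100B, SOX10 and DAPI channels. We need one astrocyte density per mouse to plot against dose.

A counting marker must label most astrocytes in the place and condition being sampled. S100B can fall short in the lateral callosum, where about a third may go unstained. This series samples the midline during demyelination, where almost all GFAP-positive cells also carry S100B. The standard S100B count is therefore suitable, and the supplied channels are sufficient.

1. Have someone replace the filenames with codes. Thresholding and manual review involve judgment, so the analyst should not know the dose.

2. Draw a counting box of fixed size beneath the fissure, at matched front-to-back levels. Consistent placement keeps anatomical variation from looking like a supplement effect.

3. Segment the DAPI nuclei in three dimensions. This prevents a nucleus that spans several optical planes from being counted more than once. Apply the same rule to cells touching the box edges in every stack.

4. Score S100B within each nucleus and its soma, using one thresholding rule throughout. The protein fills both compartments, so the signal is easy to assign to an individual cell.

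5. Remove cells with SOX10-positive nuclei. Some oligodendroglia express S100B, and a supplement that preserved them would otherwise appear to add astrocytes.

6. Compare the software with blinded manual counts on a few stacks from each dose. Crowded cells in lesions can merge into one object. Adjust the segmentation if necessary, or count manually if the errors persist.

7. Divide the accepted cells by the sampled volume, combining stacks into one value per mouse. Stacks from the same brain are not independent replicates.

8. Decode the files and plot the values against dose. Label them as midline S100B-positive, SOX10-negative astrocytes per cubic millimeter, so that readers know which cells and which region the result describes.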